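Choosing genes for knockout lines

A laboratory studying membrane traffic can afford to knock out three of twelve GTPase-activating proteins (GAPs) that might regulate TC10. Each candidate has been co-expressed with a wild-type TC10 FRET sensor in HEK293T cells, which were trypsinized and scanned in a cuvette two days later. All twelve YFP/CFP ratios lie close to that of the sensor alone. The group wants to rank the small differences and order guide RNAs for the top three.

These ratios cannot yet support a ranking. Trypsinization alone can take the TC10 sensor from almost fully active to baseline, leaving even a strong GAP nothing to lower. Select the genes from measurements on attached cells.

Repeat the transfections in coated, clear-bottomed wells, adding sensor alone, active and inactive mutant sensors, p50RhoGAP as a positive control, Rap1GAP1 as a negative control and a sensor-free blank. After about 48 hours, fix the cells in place, confirming with live wells that fixation preserves the gap between the mutants. Read from below, exciting near 433 nm. Subtract the blank and take R as emission at 527 nm divided by emission at 475 nm.

For sensor alone, calculate (R − R_inactive)/(R_active − R_inactive). A value near one leaves room to detect GAPs. If it is near zero, or p50RhoGAP fails, no candidate can be dismissed. Once the controls pass, shortlist the candidates that lower R most consistently across at least three independent transfections. These can inactivate TC10 when overexpressed, although they may do so indirectly.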